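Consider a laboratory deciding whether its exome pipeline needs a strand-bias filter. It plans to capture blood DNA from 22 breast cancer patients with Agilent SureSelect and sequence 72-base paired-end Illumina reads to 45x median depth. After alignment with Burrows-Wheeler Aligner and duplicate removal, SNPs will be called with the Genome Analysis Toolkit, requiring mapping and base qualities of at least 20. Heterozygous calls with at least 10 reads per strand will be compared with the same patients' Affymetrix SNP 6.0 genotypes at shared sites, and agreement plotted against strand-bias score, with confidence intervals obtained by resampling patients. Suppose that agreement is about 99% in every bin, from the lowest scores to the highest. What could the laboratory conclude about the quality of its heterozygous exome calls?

The comparison can only test calls at positions on the array, so the first question is whether those resemble the calls that a filter would remove. SNP 6.0 sites are largely common, established polymorphisms, chosen partly because they genotype cleanly. That selects against repeats, duplicated genes and other sequence where 72-base reads are easily misplaced.

This selection would matter little if errors were spread evenly across the exome, but they are not. False heterozygous calls tend to arise from misalignment or context-dependent sequencing errors, usually at positions where nobody is polymorphic. Such positions are almost entirely absent from the array. At a common SNP, a heterozygous call showing the expected allele is likely to be right even when its reads are lopsided. At a novel position, the same imbalance may be the signature of an artefact. The curve could therefore be flat at array sites and fall steeply elsewhere.

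The untested group is also large, since the array covers only a minority of exome variants and very few of the rare ones of interest in breast cancer patients. Requiring 10 reads per strand further excludes poorly covered sites and those covered from just one direction. Resampling patients cannot expose either gap, because every patient is assessed under the same restrictions.

To decide on a filter, the laboratory should examine off-array calls across the strand-bias bins, separating known from novel variants. A transition-to-transversion ratio falling from roughly 3 towards 0.5 would suggest accumulating errors, and independent resequencing of high- and low-scoring calls would measure them directly.

The laboratory can conclude that well-covered heterozygous calls at array sites are about 99% concordant regardless of strand-bias score. It cannot extend that figure to the whole exome or conclude that a filter is unnecessary.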